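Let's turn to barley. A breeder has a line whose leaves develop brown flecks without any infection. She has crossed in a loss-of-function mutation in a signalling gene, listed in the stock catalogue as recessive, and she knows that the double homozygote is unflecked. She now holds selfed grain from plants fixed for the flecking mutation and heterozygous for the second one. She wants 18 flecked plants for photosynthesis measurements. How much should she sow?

Her counts will arise in two stages. Inheritance deals out genotypes at 1:2:1, and then physiology decides which of them fleck. The catalogue cannot settle that second stage, because its word "recessive" describes another trait in another background. If cell death needs a signal to cross a threshold, one working copy might fall short.

In Arabidopsis, the normally recessive sid2 prevents atips1 lesions even when heterozygous. The evidence there is narrow and the threshold explanation unproven, so our breeder must find out for barley. She should grow genotyped heterozygotes beside her original flecked line, at the same age and under the same inducing conditions. If they fleck, she expects three quarters of the family to fleck. If they stay clean, she expects one quarter. That is a threefold difference in yield.

What if she must sow today? She takes the cautious value, p = 0.25, and solves Np − 2√(Np(1−p)) ≥ 18. That means 108 seedlings, plus a germination allowance, for about 97.5% confidence. And she genotypes any unflecked plant before calling it a double mutant.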